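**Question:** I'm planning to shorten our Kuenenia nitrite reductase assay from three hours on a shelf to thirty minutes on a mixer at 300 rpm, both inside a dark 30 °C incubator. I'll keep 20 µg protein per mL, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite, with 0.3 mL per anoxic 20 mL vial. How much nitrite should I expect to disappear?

**Best answer:** Phenazines make people worry about light damage, but your incubator is dark, so that isn't an issue.

The weak point is that you are spending a gain before you have measured it. A change can be certain to improve one thing, such as gas exchange, and still make the overall result worse, because it acts on everything else in the vessel too. If you have already cut the measuring time, no margin remains.

Left on the shelf, your reaction should consume about 50 µM per hour. Thirty minutes gives 25 µM, just 5% of the starting nitrite, so the mixer would have to raise the rate sixfold to preserve your signal. Enlarging or flushing the headspace does raise activity, probably by removing NO, but shaking Kuenenia assays lowers it. The reason is unknown, and the evidence is too scant to give a figure for 300 rpm. Expect less than about 5% depletion, which could be lost in pipetting scatter and make an active extract look dead.

Stay with the large vials on the shelf, and allow two to four hours. At three hours you should have lost around 150 µM, or 30%, which is easy to measure. If time is tight, use 40 µg protein per mL for two hours, still without mixing, and check linearity with intermediate samples. Should you want to try the mixer, run shaken and unshaken replicates for the same duration, each with enzyme-free blanks, and adopt it only if it comes out ahead.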